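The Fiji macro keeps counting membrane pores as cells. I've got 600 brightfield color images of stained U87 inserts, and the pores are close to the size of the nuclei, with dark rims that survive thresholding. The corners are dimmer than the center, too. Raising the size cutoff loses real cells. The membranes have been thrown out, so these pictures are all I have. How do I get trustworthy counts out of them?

Separate them by color, since size can't do it. Stained cells should be purple or blue, while pore rims are usually closer to neutral gray.

Working on copies, fix the shading first by dividing each RGB channel by a heavily blurred copy of itself, using 32-bit output and a blur much wider than a cell cluster. Rescale all three identically and recombine. Then use Colour Deconvolution with vectors measured from your images, or Color Threshold on hue and saturation, to isolate the stain. Follow with Watershed and Analyze Particles, keeping the size cutoff low. Avoid Fill Holes until the pores are gone, because it turns rims into convincing nuclei.

If the pores hold stain too, train Labkit or ilastik on 10 to 15 varied images, labeling nuclei, cytoplasm, pores and background separately. These can learn the difference between a pale-centered ring and a solid nucleus.

Before running all 600 with fixed settings, hand-count about 20 other images blind, covering every condition and density. Aim for agreement within about 10%, with no bias by treatment, and check that cell-free areas score near zero. Save outline overlays so mistakes are easy to spot.

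If crowded cells won't separate, report stained area, remembering that it also reflects spreading, or count manually within a fixed frame on each image.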